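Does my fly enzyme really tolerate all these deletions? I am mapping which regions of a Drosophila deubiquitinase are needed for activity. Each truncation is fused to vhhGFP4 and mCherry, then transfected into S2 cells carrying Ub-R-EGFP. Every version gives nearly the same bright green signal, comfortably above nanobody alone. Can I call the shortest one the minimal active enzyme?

Weaken the nanobody with R35Q, then compare each truncation with its own catalytically dead copy. Unmodified vhhGFP4 binds so tightly that an inactive fusion can preserve the reporter almost fully, outshining nanobody alone. Your shortest construct could therefore be dead.

The residue to change is the arginine immediately preceding the conserved framework 2 tryptophan. Include no-enzyme and untethered controls. Group cells into logarithmic mCherry bins, fit mean EGFP against mean mCherry with a four-parameter logistic curve, and find M, the mCherry level needed to cross an EGFP threshold set from untransfected cells. Each truncation's relative activity is M(full-length)/M(truncation).

You want the intact enzyme bright and its dead copy dim. If both stay bright, try E103Q instead. Avoid the double mutant, which binds too poorly to help. If a validated inhibitor exists, check that it lowers EGFP.

This approach rests on truncated USP7 and USP28 in human 293T cells, so those controls must establish it in flies. The reporter may also miss enzymes that prefer linkages other than K48.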